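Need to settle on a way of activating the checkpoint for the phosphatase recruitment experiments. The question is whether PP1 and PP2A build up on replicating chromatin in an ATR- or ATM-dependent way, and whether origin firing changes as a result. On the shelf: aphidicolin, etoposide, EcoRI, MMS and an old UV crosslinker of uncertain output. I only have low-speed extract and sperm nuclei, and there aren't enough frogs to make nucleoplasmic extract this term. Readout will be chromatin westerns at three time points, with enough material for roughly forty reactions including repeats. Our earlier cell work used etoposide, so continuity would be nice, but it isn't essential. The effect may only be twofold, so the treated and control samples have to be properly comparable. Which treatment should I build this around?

Build it around aphidicolin. It gives robust, replication-dependent ATR activation in low-speed extract and is easy to dose reproducibly.

1. Start with 15 µM aphidicolin and about 3,000 sperm per µl. Spend four reactions on a pilot: vehicle, aphidicolin, aphidicolin plus ATR inhibitor (try 10 µM VE-821), and no sperm. Confirm that phospho-Chk1 rises and is suppressed, and that the phosphatases don't pellet without chromatin.
2. Use the other 36 for vehicle and aphidicolin, each with and without inhibitor, at roughly 40, 60 and 90 minutes in three extracts. Split each repeat from one master mix.
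3. Run each repeat on one gel, with fluorescent detection normalised to histone H3. Include a dilution series so that a twofold change is measurable.
4. Probe Cdc45 and RPA too. ATR inhibition fires extra origins, so phosphatase binding could simply track fork number. The earlier points are most comparable, because controls will be finishing replication by 90 minutes.

Cdc45 gives you a proxy for firing, although showing that the phosphatases cause any change will need a later depletion or inhibition experiment.

Aphidicolin won't test ATM well, so follow up with EcoRI and KU-55933 for that. Etoposide is best kept for one confirmation linking back to your cell work. Add it about 30 minutes after the sperm, once nuclei have formed. Added earlier, it can trap topoisomerase II on decondensing chromatin, stunt nuclei and lower Cdc7 binding independently of the checkpoint, spoiling your comparison. This varies between labs, so check nuclear size and Cdc7 against vehicle, and confirm that late addition still activates the checkpoint. I'd skip MMS and the uncalibrated UV, where dose variation could swamp your effect.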